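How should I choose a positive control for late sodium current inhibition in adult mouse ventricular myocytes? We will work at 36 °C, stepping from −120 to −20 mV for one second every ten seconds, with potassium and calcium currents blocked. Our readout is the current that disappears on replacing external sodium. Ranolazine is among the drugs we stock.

Best answer: A drug with several targets can be a poor standard, because its other actions may cancel or reverse the one you want. That requires those actions to reach your readout.

They can when the readout is action potential duration. In these cells, 30 µM ranolazine prolongs the action potential despite inhibiting late current, possibly by blocking potassium currents, whereas the more selective eleclazine shortens it. Your amplifier, however, fixes the voltage, and your solutions and subtraction isolate the sodium component.

Go ahead with 30 µM ranolazine. Subtract the sodium-free trace, integrate between 350 and 800 ms, divide by cell capacitance, and compare each cell before and after the drug. You need no second blocker.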